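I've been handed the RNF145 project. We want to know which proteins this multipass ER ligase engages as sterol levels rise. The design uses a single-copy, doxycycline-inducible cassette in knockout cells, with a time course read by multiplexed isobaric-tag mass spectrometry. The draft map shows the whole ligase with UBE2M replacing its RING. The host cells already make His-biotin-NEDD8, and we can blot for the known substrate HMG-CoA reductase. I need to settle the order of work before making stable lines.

My first job is to find a fusion that transfers NEDD8. The draft looks physiological, but a construct retaining a multipass membrane region can be expressed and nearly inactive. Neither controlled induction nor precise quantification would rescue that. I could end up measuring background in every channel.

1. I'll build three RING-free UBE2M fusions together. One will contain the smallest cytosolic domain that might bind substrates or their ubiquitin chains, one will extend through the neighboring potential binding region, and one will be the draft. A soluble fragment can label a membrane-anchored substrate, so losing the anchor is no reason to reject it.
2. I'll express each transiently in the host cells, with unfused RNF145 as the baseline.
3. I'll blot for the fusion, total NEDD8 conjugates and modified reductase, adding sterols to promote recognition. Only constructs that pass both activity tests will become stable lines. I'll repeat those tests after induction, since expression will probably be lower.
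4. If two pass, I'll take both through the time course, purifying on nickel and then streptavidin. Fragment boundaries can change yield considerably, and the longer list need not be more specific.
5. I'll reserve channels for unfused UBE2M and, if I can design one, a binding-defective fragment. I'll also look for known partners among the hits.
6. I'll test candidates against intact RNF145 by endogenous co-immunoprecipitation, binding of purified proteins, and denaturing ubiquitination assays after changing ligase levels.

I shouldn't assume the short pieces will win. The case for them rests on qualitative evidence from AMFR, and better access of UBE2M to substrates or its E1 is only a possible explanation. RNF145 may recognize targets or sense sterols within the bilayer, which a soluble piece would miss. I'll check sterol dependence in the pilot before booking the time course.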